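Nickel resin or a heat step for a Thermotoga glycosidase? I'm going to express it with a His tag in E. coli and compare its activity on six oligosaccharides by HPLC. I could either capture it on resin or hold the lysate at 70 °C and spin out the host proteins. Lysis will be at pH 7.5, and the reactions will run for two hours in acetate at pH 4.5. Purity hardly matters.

Look at the three pH units between where the enzyme is prepared and where it has to perform. When a cleanup consists of keeping whatever stays in solution, it is easy to regard the survivors as robust in general. They have passed only one test, though, and a different solvent environment can bring them down.

If your heated supernatant did that in acetate, you would have less working enzyme than you measured, and slowly cleaved sugars might be scored as untouched. For your glycosidase this is only a suspicion. It rests on limited evidence from an archaeal geranylgeranyl reductase, which comes through heating at pH 7.4 yet largely precipitates at pH 5.5. Purified by affinity without heat, that enzyme tolerates the acid, for reasons that remain unsettled.

I would therefore start with the resin. Keep the lysate unheated, wash at neutral pH, elute in a small volume at pH 7.4, and add the acetate only when setting up reactions. If heating would save you much work, pilot both preparations. Hold each for two hours at pH 4.5, at the assay's concentration and temperature, then centrifuge and run both fractions on SDS-PAGE. Adopt the heat step only if its enzyme remains in the supernatant and cleaves a known substrate.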